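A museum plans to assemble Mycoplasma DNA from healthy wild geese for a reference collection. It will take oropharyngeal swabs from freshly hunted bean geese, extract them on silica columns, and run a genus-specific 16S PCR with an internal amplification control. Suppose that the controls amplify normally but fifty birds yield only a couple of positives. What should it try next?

Inhibition is the natural suspect, but normal internal controls argue against it.

More telling is that every specimen would come from the same anatomical location. Repeated negatives from one location say little about an organism that inhabits another, and neither a broader primer nor a better extraction can recover DNA that was never collected.

Here the location suits the airway mycoplasmas of chickens. Those of geese are associated with the cloaca and reproductive tract. The museum could therefore discard dozens of useful carcasses and conclude that wild birds are a poor source, when cloacal carriage is by no means confined to farms or sick flocks.

The next step is to swab the cloaca, where a majority of birds may well be positive, although the exact rate is uncertain. Insert a sterile synthetic swab 1–2 cm into the vent, rotate it against the lining, and freeze it in preservative that day at −20 °C or colder. Retain the same PCR and its control. Swab both sites in the first few carcasses, which should show more birds positive only at the cloaca than only at the throat. Then type the cloacal positives, beginning with the M. anserisalpingitidis assay, and sequence the 16S product of any that remain unidentified.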